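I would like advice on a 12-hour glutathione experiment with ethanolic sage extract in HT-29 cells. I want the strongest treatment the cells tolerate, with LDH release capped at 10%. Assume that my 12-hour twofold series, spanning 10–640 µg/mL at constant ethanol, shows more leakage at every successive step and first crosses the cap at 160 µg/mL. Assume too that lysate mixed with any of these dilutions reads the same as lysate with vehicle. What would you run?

I would run 80 µg/mL. An extract's apparently tolerated upper dose is suspect when weaker doses cause more leakage, or when the extract dampens the LDH reaction. Your data show neither: release increases across the whole range, and the lysate keeps its signal. You can therefore take the highest passing dose in the ordinary way.

Prepare it in the same medium and at the same ethanol concentration as your series. Treat the cells for 12 hours alongside vehicle controls, then harvest them and compare glutathione per milligram of protein.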